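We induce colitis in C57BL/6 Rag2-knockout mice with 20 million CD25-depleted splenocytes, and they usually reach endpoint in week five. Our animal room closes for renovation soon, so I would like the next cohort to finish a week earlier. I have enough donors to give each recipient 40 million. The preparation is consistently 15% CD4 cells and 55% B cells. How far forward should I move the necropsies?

Keep 20 million and start sooner, because doubling could prevent colitis altogether. Multiply total cells by the CD4 fraction: your dose would rise from 3 to 6 million. That many conventional CD4 cells, alongside B cells and the CD25−Foxp3+ cells that survive depletion, can rebuild regulatory T cells after transfer, even with starting proportions unchanged. Most recipients might never reach endpoint. The threshold rests on limited evidence and may vary between colonies, so pilot any increase beside your usual dose and compare colon histology around day 28.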